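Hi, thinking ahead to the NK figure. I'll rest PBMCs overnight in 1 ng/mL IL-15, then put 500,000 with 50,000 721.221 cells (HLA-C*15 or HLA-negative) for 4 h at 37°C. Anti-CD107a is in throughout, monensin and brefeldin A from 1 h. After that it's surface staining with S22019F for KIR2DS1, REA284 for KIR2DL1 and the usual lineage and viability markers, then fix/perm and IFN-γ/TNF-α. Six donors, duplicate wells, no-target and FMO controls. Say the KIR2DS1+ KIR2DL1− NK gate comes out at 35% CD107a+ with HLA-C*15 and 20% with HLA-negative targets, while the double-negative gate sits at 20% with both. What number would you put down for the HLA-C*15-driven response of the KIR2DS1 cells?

I'd put down 15 percentage points of CD107a-positive cells: 35% with HLA-C*15 minus 20% with HLA-negative targets.

The 20% is the ordinary response to 721.221 cells, which stimulate NK cells well without any help from KIR2DS1. Quoting the whole 35% would credit that baseline to HLA-C*15. The increase makes biological sense, because HLA-C*15 carries the C2 epitope recognised by KIR2DS1, and your gate excludes cells whose KIR2DL1 would deliver an inhibitory signal from the same ligand.

The main thing I'd ask is whether the HLA-C*15 line is simply a better target, perhaps through higher levels of other activating ligands. If so, the double-negative cells in the same wells should respond more strongly too. They stay at 20% with both lines, so there is no sign of a general difference and nothing further to subtract: (35 − 20) − (20 − 20) is still 15. The no-target background also cancels, since it is the same for both target conditions within each gate.

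For the figure, average the duplicates, calculate that difference for each donor, and show the six paired values with the mean difference and its confidence interval. Put the double-negative gate alongside, and describe the result as a 15-percentage-point increase in degranulation among KIR2DS1+ KIR2DL1− NK cells.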